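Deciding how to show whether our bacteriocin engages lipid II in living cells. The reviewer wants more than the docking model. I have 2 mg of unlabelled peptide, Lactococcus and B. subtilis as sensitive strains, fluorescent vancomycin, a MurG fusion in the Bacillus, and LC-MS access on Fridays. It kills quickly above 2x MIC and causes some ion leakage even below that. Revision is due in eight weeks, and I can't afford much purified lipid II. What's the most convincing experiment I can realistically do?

I'd measure lipid II cycle blockade by LC-MS, backed by a small antagonism assay.

1. Treat B. subtilis at 0.5, 1 and 2 times MIC for 15 to 30 minutes, extract in boiling water, and quantify UDP-MurNAc-pentapeptide in triplicate. Include untreated, vancomycin and gramicidin controls. Analyse supernatants too, because leakage can hide accumulation.
2. Preincubate peptide with lipid II at one to four molar equivalents and test killing in microlitre volumes, against undecaprenyl pyrophosphate and phosphatidylglycerol. Selective rescue supports binding and needs only micrograms.

If leakage defeats the LC-MS, test whether brief vancomycin pretreatment reduces bacteriocin-induced leakage, with nisin as a positive control. Fluorescent vancomycin competition is weaker evidence because it also binds the wall. MurG is supporting evidence at best, since depolarisation alone produces large foci. Loss of its normal small foci at a non-lytic dose would fit lipid II binding, but your peptide's membrane damage might also cause that.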